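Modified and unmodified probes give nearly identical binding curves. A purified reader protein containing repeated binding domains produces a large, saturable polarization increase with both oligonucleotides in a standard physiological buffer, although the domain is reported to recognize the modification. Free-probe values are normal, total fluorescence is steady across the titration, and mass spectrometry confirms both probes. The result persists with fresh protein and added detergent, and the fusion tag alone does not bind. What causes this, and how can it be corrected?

The likeliest cause is avidity masking the preference at physiological salt. Each domain has some affinity for the nucleic acid backbone, and linking several can make even the unmodified probe bind tightly. Once both Kd values fall below the probe concentration, the curves reflect stoichiometry and look identical, however different the true affinities are. A dimerizing tag such as GST adds to this even though it does not bind by itself.

First, weaken the nonspecific contacts, which is the most likely practical fix. Run both probes at 150, 300, 400 and 500 mM NaCl, looking for a range where unmodified binding drops away while modified binding survives. Titrate protein to several micromolar, since salt weakens specific binding too. Tandem MBD1, for example, can need 300 to 400 mM to discriminate, but this may not hold for every setup or reader, so let your own curves decide. If salt alone is insufficient, try unlabeled competitor at roughly 1 to 50 ng/µL, using poly(dI-dC) for DNA or tRNA for RNA. Include probe-only wells for each condition, and read at 30 and 90 minutes to check equilibration. For a detection assay, choose the condition and protein concentration giving the largest polarization gap.

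Next, repeat the titration with five to ten times less probe, ideally around 0.5 to 1 nM if intensity stays at least ten times background, and extend the protein dilutions downward. If the midpoints fall, you were titrating probe. Stay at the lower concentration and fit with a quadratic binding equation, treating any Kd far below the probe concentration as an upper limit.

If the curves still overlap, remove any dimerizing tag, use fewer repeats or shorten the probe to leave less unmodified sequence to grip. Test the single domain as well. If it also fails to discriminate, check that the modification sits in the sequence context and strand form it needs. Many MBDs, for example, prefer a symmetrically methylated CpG in duplex DNA, and mass spectrometry does not confirm annealing.

Finally, compete the bound probe with unlabeled modified and unmodified oligonucleotides. Displacement at lower concentrations by the modified version confirms recognition, while failure of both to compete suggests binding to the dye.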